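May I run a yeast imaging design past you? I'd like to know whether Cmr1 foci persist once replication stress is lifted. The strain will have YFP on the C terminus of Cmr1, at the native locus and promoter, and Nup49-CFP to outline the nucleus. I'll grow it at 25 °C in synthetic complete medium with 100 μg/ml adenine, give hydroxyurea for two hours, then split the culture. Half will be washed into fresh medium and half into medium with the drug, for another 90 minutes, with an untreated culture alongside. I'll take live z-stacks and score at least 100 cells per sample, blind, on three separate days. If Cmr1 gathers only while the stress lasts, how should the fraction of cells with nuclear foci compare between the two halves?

Hydroxyurea inhibition reverses quickly on washing, and 90 minutes at 25 °C should let most cells finish replication. Could YFP itself be making the foci? To erase the difference, it would have to hold Cmr1 in clumps that outlast the stress. That's unlikely at native expression, given how weakly YFP dimerises, and your untreated culture will reveal any constitutive clumping. Both halves also share the tag, the initial treatment and the wash, leaving continued drug exposure as the difference.

So the half in fresh medium should have a clearly lower fraction of cells with nuclear foci, falling towards the untreated level, while the half kept in hydroxyurea stays high.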